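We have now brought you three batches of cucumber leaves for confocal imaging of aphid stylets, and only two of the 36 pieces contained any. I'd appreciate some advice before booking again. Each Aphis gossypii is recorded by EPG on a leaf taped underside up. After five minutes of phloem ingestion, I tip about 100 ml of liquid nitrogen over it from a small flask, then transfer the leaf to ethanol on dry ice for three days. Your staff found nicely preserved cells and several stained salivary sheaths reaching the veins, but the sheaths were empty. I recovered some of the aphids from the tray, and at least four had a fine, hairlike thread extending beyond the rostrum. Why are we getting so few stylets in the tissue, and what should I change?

Most likely, the poured nitrogen is knocking the aphids off and pulling their stylets out before they freeze in place. The hairlike threads are almost certainly stylet bundles, and an aphid that withdraws normally retracts these into its rostrum. Pour onto the opposite face instead, so that the leaf shields the insect.

- Mount the leaf on a small, rigid support with an access hole for the aphid. Anchor the gold wire to a contact on it, so that everything turns together.
- Once the aphid has a firm grip, gently turn the leaf so that it hangs underneath.
- After your five minutes of ingestion, pour onto the upper surface while still recording, then immediately cover the leaf with powdered dry ice.
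- Trim the leaf while frozen with precooled tools, and give each piece its own vial of ethanol already at dry ice temperature. Change solutions gently, because stylets can still slide out once the ice has dissolved.

Even then, expect stylets to stay in only one attempt in two or three, so freeze at least three times as many as you need. Keep pieces that lose their aphid, since the body usually breaks away even when the stylets stay inside.

Try this first on about ten wired aphids and ten unwired ones settled overnight. If only the unwired ones leave stylets, suspect the tether.

If they still pull out, snip the wire and petiole and immediately lower the leaf, edge first, into nitrogen slush or isopentane cooled to near its freezing point. Both avoid violent boiling. Isopentane is highly flammable, so use a fume hood. You can also try a gentle flow of carbon dioxide to anaesthetise them just before freezing, using the EPG to confirm that the stylets remain inserted. The fallback is stylectomy by radiofrequency microcautery, which is fiddly but leaves the severed stylets in the leaf.

Before booking, check the pieces in ethanol under a stereomicroscope with transmitted light for fine amber stylets. Photographing each aphid's position before freezing will make them much easier to find.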